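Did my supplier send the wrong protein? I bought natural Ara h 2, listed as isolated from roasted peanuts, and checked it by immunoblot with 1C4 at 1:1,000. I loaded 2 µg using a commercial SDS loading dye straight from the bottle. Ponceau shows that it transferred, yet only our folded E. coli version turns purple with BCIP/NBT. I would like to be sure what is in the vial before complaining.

Most people would first add more antibody or develop longer, but check your dye, since many are sold without reductant. 1C4 can give no signal with unreduced Ara h 2 from roasted peanuts, although unreduced recombinant reacts well. Your control therefore cannot vouch for these conditions.

Bring a fresh aliquot in dye to 75 mM DTT, without worrying about saving its disulfides, and hold it at 95 °C for ten minutes. Rerun it a few wells from a DTT-free aliquot to check this still unexplained effect yourself. Bands around 16–18 kDa after reduction support the label.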